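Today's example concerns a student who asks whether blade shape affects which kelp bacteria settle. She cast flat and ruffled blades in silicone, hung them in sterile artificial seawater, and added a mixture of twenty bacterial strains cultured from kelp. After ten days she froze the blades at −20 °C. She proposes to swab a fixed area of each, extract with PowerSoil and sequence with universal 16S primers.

She should go ahead with her swabs and soil kit. Have her rub the same area with consistent pressure, put each swab into a bead tube, and follow the manufacturer's instructions. She should also sequence unused swabs, reagent blanks and her starting mixture, then compare shapes across independent vessels.

When would I advise otherwise? On real seaweed, a swab damages surface cells, and their chloroplast DNA takes up 16S reads. Bead beating can add to that, and kelp alginate can inhibit PCR. There you would consider shaking the tissue in buffer with detergents and enzymes, spinning out debris slowly, and pelleting the bacteria for a bead-free extraction.

But look at what her blades are made of. They are silicone, and only cultured bacteria went into the water. There are no algal cells to tear, no chloroplasts to amplify and no kelp tissue to shed inhibitors. A long wash and two spins would add handling with no host material to remove, while the beads will usefully open her tougher bacteria.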